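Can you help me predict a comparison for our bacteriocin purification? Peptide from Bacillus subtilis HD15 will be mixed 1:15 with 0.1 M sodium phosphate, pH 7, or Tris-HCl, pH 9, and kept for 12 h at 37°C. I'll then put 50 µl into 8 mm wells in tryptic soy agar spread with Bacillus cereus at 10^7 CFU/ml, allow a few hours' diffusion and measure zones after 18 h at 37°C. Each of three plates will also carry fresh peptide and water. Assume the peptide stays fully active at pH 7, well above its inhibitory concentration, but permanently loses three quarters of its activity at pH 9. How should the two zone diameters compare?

Both treated samples get the same dilution, so I am comparing wells whose active peptide differs fourfold. Because the loss at pH 9 is permanent, neutralisation in the agar won't restore it. A zone ends where the diffusing peptide falls below its inhibitory concentration as the lawn becomes established. Concentration drops steeply with distance, so zone size follows roughly the logarithm of the dose, and a quarter of the activity gives much more than a quarter of the diameter.

Could the buffer itself clear the lawn and pass for surviving activity? Each well receives just under 5 µmol. Spread through the roughly 1 ml of agar within a centimetre of the well's centre, that is about 5 mM, and it keeps falling because buffer diffuses faster than peptide. Tris set to pH 9 at room temperature is already nearer 8.7 at 37°C, and the medium's peptones will pull it lower. B. cereus tolerates mildly alkaline conditions, so clearing would require a pH above roughly 9 to persist millimetres from the well. That is very unlikely, and neutral phosphate at this dose should be harmless too. Buffer-only wells would document this, but I wouldn't expect a zone from either.

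I also wonder whether the fourfold loss could abolish the zone. That would require the pH 7 sample to be within about fourfold of the lowest concentration giving visible clearing. With the peptide well above its inhibitory concentration, a remaining zone is more likely.

I expect the pH 9 zone to be clear but modestly smaller than the pH 7 zone, roughly by one to a few millimetres, for example 16 mm against 18 mm including the well. The pH 7 zone should match fresh peptide at the same dilution, and water should give none. To convert the difference into percentage activity, read it against a twofold dilution series of fresh peptide.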